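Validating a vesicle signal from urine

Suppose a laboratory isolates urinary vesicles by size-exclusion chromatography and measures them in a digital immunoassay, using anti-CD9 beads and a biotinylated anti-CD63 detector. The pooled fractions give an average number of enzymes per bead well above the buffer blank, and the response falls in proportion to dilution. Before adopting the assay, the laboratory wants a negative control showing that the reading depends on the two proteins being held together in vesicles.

The control must break membranes so finely that a piece seldom holds both CD9 and CD63. Merely opening the vesicles is insufficient. Tween-20 at concentrations up to 15% can increase a two-marker signal as much as roughly threefold, probably because each vesicle yields several countable pieces. Prolonged sonication is the better choice.

Dispense identical portions of the pool, leaving out detergent. Sonicate them with cooling for 0, 5, 10, 20 or 30 minutes, and assay equal amounts beside a blank. Express each result in enzymes per bead and calculate:

Fraction remaining = (sonicated − blank)/(unsonicated − blank)

Adopt the shortest treatment at which this fraction settles near zero. Expect to need around 20 minutes, since a short burst may leave many doubly marked pieces. Where possible, measure CD9 and CD63 individually as well, because damaged epitopes would also silence the assay.

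Support for this procedure is narrow and concerns plasma vesicles. The time course is what establishes whether it works for urine, for this antibody pair and for the sonicator at hand.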